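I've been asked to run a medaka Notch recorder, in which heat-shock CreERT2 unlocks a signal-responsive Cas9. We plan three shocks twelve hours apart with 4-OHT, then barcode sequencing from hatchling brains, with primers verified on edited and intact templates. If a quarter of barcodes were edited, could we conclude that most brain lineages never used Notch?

Primer failure is the obvious worry, but both templates amplify. What bothers me is that a few brief treatments are trusted to reach every cell. Whatever a treatment misses looks like a true negative. Cultured cells given several premixed plasmids often express only some, for unknown reasons, although all were treated alike.

Here, a cell that never recombines keeps an intact barcode however much it signals. We could badly underestimate Notch's contribution, so I couldn't draw that conclusion.

In zebrafish, one shock edits about a fifth of brain barcodes and three spaced shocks seem little better, probably because each supplies CreERT2 only briefly. Frequent pulsing gives roughly four fifths, with larger deletions but no evident extra deaths. That schedule is 35 minutes at 37°C at eight hours, overnight 10 µM 4-OHT, then 16 cycles of 25 minutes at 37°C and 45 at 28.5°C, with embryos singly in PCR tubes of drug. For medaka this is only a suspicion. I'll adapt the stages and temperatures, then compare editing and survival with three-shock siblings. If shocks are limiting, cycling should raise editing.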